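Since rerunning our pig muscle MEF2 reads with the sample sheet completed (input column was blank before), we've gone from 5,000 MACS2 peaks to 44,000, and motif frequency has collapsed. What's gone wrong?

Most likely, adding input lowered the background estimate. Without a control, MACS2 uses the ChIP's own local coverage. Against a flatter input, even a matched one, weak open-chromatin bumps can pass and dilute your real MEF2 sites.

Rerun both ways with --nomodel and --extsize set to your insert size. Check whether the strongest 5,000 new peaks match the old set and retain the motif within 50 bp of their summits. If so, the ChIP is fine. If they don't, check the logged command for swapped ChIP and control files or wrong pairings.

Some added peaks could be real, so inspect them separately. If most barely exceed their flanks and carry the motif about as often as matched random regions, use the no-control list, dropping sites with obvious input pileups. Otherwise keep the input and raise the fold-enrichment cutoff until motif frequency recovers. Either way, filter by replicate IDR at 0.05.

Also check that the input comes from the same chromatin and has comparable deduplicated depth. If it's sparse or mismatched, resequence or replace it, using reproducible original calls meanwhile.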